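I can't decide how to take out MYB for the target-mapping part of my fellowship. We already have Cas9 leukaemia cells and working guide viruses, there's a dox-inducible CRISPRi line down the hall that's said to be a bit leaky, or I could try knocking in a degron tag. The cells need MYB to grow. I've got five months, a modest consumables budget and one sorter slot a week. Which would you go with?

I'd use the Cas9 cells and working guides, and harvest early. With five months and a modest budget, that is the route most likely to deliver. The main difficulty is that MYB loss causes arrest and differentiation, so late samples are dominated by secondary changes and cells that escaped editing. Real targets can look unchanged within a week, although this varies between systems and needs checking in your line.

Spend the first fortnight on a pilot, checking MYB protein, viability and a known target such as MYC daily from days 2 to 6. Choose the earliest point with good protein loss and a reproducible target response, probably day 2 or 3 for an essential, short-lived protein like MYB. Then run two MYB guides and two intergenic cutting controls in three independent infections, each timed for your weekly sort. Around 100,000 live, guide-positive cells per sample is ample for 3' RNA-seq, and if infection exceeds about 85% you can skip sorting. Guides in the DNA-binding domain help, because even in-frame edits there tend to inactivate the protein.

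Pair this with MYB CUT&RUN in the parental cells, using about 500,000 cells per reaction, duplicates and an IgG control. Genes that fall early and have a promoter or enhancer peak are good candidate direct targets. You could have that list by month three, leaving time to validate it.

The degron is the best tool for proving direct regulation, since you can remove MYB in an hour or two and measure nascent RNA before the cells change state. However, tagging every allele and validating clones often takes three to four months, and the tag may impair an essential protein. I'd choose it first only if you can obtain a validated line, which is worth an email now, or if the fellowship depends on proving directness. Otherwise, it makes a strong next aim.

Keep CRISPRi as the fallback if cutting itself proves toxic. Leaky repression of an essential gene selects for cells that no longer silence it, so you would need freshly transduced cells and tetracycline-free serum.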